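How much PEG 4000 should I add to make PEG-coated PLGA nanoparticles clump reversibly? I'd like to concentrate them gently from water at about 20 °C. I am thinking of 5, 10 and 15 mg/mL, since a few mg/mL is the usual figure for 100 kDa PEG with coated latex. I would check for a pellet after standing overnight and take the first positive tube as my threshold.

A pellet forms when free polymer makes particles attract strongly enough to build clusters that sink. Below that dose you get no pellet, however near or far you are, so three negative tubes would tell you little.

Your range could well give exactly that. For PEG-grafted polystyrene, 2–8 kDa PEG appears to require perhaps 40–50 times the mass of 100 kDa PEG. The ratio may differ with PLGA, so spread your doses widely.

Dissolve PEG 4000 at 300 mg/mL and set up final concentrations of 0, 15, 40, 80 and 150 mg/mL, keeping particle concentration and temperature fixed. Run 100 kDa PEG at 1, 3 and 6 mg/mL next to them. Look at every tube under a microscope too, because clustering can begin below the dose that gives a pellet, and allow up to two weeks.

Should only the long polymer work, I'd first try a stronger stock and go up to about 300 mg/mL. When you get flocs, dilute some below onset to check that they redisperse, then narrow in on the lowest dose that clusters.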